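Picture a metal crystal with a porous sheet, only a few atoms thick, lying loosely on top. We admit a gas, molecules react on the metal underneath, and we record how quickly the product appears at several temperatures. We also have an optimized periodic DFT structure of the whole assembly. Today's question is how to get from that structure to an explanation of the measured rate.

Calculate the entire pathway under two rules for the sheet. Under the first, all its atoms move freely. Under the second, they keep their starting x and y and move only in z. The adsorbates and upper metal relax under both.

Why double the work? You rarely know how the sheet lines up with the metal during reaction. In a periodic cell it can glide to accommodate each intermediate, whereas a real sheet might be anchored far away. Pinning represents the opposite limit. The difference can reach about 0.7 eV for one barrier, and neither rule always gives the higher value. Freezing everything is a poor shortcut, because the sheet needs to rise over adsorbates.

Now, a changed barrier need not mean a changed rate. If getting through the sheet is the bottleneck, later steps may hardly count. So calculate reactant entry and product escape too, and feed each complete set of barriers into its own kinetic model. Believe what the two models agree on, and present their disagreements as ranges.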